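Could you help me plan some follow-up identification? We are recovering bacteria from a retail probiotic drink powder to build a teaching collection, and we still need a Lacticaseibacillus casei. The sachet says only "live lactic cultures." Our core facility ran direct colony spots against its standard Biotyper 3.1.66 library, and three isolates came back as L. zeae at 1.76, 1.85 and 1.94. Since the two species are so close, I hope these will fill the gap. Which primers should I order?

Order L. rhamnosus primers first, choosing a pair known to exclude L. zeae and L. casei. Under your conditions, L. zeae matches between 1.7 and 2.0 usually turn out to be L. rhamnosus. Relatedness makes L. casei tempting, but L. rhamnosus can land on the wrong name even though the library represents it generously.

Start by asking the facility for the full rankings and fresh spots treated with 70% formic acid. Should L. casei and L. zeae then nearly tie well above 2.0, you would have a tentative L. casei candidate.

Otherwise, run the PCR alongside known L. rhamnosus, with L. casei, L. zeae and L. paracasei as negative controls. Back up positives independently, for example by 16S sequencing. For negatives, check that the DNA amplifies, try L. casei and L. paracasei assays, and then sequence housekeeping genes. You cannot rely on 16S to distinguish L. casei from L. zeae.

This expectation has a small evidence base, so keep isolate numbers on the tubes until their identities are confirmed. You will probably need to buy your L. casei from a culture collection.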